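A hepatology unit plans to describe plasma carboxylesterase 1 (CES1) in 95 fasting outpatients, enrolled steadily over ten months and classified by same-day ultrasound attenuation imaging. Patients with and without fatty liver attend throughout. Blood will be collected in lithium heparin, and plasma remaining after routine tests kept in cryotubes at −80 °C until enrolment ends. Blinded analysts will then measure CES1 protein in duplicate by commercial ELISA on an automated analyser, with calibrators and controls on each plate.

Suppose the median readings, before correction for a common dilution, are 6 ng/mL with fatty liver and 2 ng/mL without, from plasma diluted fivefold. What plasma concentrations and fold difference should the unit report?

A sandwich ELISA captures CES1 between antibodies and converts the resulting signal to a concentration using the plate's calibrators. That reading describes the diluted sample in the well, so it must be multiplied by the dilution factor to give the plasma concentration.

The method needs intact antibody-binding sites, which raises the question of whether the earliest samples could lose signal during ten months of storage. At −80 °C, however, proteolysis and chemical change are extremely slow, and most plasma proteins remain measurable for much longer than this. Both groups are also recruited throughout, so their storage times will be similar and any modest proportional loss would largely cancel in the ratio. Storage is not a credible source of a threefold difference.

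The unit should report median plasma CES1 of 30 ng/mL with fatty liver (6 × 5) and 10 ng/mL without (2 × 5). The median is therefore threefold higher with fatty liver, an absolute difference of 20 ng/mL. The common dilution leaves the fold difference unchanged.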